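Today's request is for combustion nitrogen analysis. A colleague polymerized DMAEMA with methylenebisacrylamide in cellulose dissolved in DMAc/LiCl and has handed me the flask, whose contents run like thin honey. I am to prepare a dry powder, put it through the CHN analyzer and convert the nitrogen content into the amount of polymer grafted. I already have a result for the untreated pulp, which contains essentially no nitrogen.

The analyzer will also count nitrogen in loose crosslinked PDMAEMA particles, which could far outweigh any grafts. Once water closes the cellulose around them, washing is useless. They measure about 30 µm, so I will take them out first by diluting fivefold with dry DMAc/LiCl, centrifuging (1,450 × g, 10 minutes) and filtering the liquid through 10–16 µm sintered glass. Then I can precipitate the filtrate, wash out all the nitrogen-bearing solvent and dry it. Burning an unseparated sample alongside will show the bias, although leftover nitrogen still cannot establish bonding.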